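What does a missing band prove? Some protein assemblies hold together in the detergent used for blotting and keep an attached phosphate hidden from antibodies, presumably within surviving folds. Separate the subunits, and you see a modification that was there all along.

Or take a mutant membrane channel, blotted intact. One antiserum shows no full-size complex, yet an antibody to its tag may find one. Buried sites are a possible reason. In both cases, one probe's silence tells you little about what another would see.

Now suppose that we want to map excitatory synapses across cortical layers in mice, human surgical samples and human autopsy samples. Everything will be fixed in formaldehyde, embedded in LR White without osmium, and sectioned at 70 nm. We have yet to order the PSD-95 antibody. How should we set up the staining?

Any monoclonal gives us one site across three tissue histories, and wherever that site is unavailable we will undercount. Our missing band would be an empty autopsy section. Order the familiar K28/43 and that is nearly what you get, although mouse and surgical cortex label well. You would report a synapse deficit, possibly because death alters or conceals one epitope.

We can't pull our specimen into subunits, so borrow the channel remedy and switch probes. The siblings K28/77, K28/74 and K28/37 label all three materials. Start with K28/77, and titrate the candidates on your own sections from several donors. Demand puncta beside synapsin in consecutive sections. Then keep one clone across all cohorts, and screen again whenever tissue history or processing changes.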